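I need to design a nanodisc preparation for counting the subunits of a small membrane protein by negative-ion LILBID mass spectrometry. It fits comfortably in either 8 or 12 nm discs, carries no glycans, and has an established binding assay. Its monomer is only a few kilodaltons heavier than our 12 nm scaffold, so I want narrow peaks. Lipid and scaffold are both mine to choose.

Glycan heterogeneity would be the usual threat to peak width, but this protein has none.

That leaves bound lipid, and the temptation to minimise it by avoiding groups that bond strongly once dry. Such groups may hardly matter if the main contact lies elsewhere on the molecule. Scaffold against tails is such a contact, and possibly the reason that this shortcut fails. Picking phosphatidylcholine (PC) as the inert option could leave my protein hidden under scaffold adducts.

Anionic headgroups leave no extra lipid on the scaffold. Dioleoyl PC, phosphatidylglycerol (PG) and phosphatidylserine all give roughly twenty, and saturated PC is similar. Dimyristoyl PG happens to give about half, and going from 12 to 8 nm removes four or five more. I'll start with that combination, verify homogeneity by size exclusion, and fix the laser energy where empty discs yield monomers with resolved adducts. Since the pattern comes from empty discs, I'll check the loaded peak widths and confirm binding activity before counting subunits.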